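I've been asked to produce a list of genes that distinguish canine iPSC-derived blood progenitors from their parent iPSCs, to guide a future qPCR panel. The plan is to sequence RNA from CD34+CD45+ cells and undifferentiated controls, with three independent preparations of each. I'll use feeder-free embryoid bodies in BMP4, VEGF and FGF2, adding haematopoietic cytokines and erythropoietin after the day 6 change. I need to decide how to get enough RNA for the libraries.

My gene list can only describe the cells that go into the tube. It's tempting to grow lots of round cells for a generous RNA yield, but they become almost entirely erythroid as they accumulate towards day 18. I'd end up designing a red-cell panel. The CD34+CD45+ cells in this system appear mostly on days 6–7 and are undetectable by day 9, so even sorting wouldn't rescue a late sample.

That puts my harvest on day 7, with extra wells and a low-input library kit to cover the RNA requirement. I'll try pooling retained floating cells with the dissociated adherent layer and sorting live double positives. Neither the best fraction nor the recovery after sorting is established, so I need a practice sort.

I also can't assume our line keeps the same timetable. Before buying libraries, I'll count viable double positives in replicate wells on days 5–9, with canine-reactive antibodies and isotype controls. Unless that moves the peak, all three preparations will be sorted on day 7.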